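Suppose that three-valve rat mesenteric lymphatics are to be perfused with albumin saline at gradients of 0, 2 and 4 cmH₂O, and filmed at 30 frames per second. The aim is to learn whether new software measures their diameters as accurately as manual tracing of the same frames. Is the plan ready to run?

A standard stimulus is being applied to a poorly responsive preparation, and inputs below threshold can disguise an ability as its absence. Some embryonic neurons, for example, seem to ignore stripes of a guidance protein until the coating is made fivefold stronger. These long segments will likewise seldom show flow inhibition, probably because shear is low. A study of that inhibition would need two-valve segments or 1 mM luminal L-arginine, with separate, unsupplemented vessels for nitric oxide blockade.

The error arises, however, only when someone draws a conclusion about responsiveness. Here two methods measure identical images, and their agreement can be judged whether or not flow slows the vessel. Run the plan unchanged. Equilibrate for 45–60 minutes, film each step, trace frames spanning contraction and relaxation, and plot the difference between methods against their mean.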